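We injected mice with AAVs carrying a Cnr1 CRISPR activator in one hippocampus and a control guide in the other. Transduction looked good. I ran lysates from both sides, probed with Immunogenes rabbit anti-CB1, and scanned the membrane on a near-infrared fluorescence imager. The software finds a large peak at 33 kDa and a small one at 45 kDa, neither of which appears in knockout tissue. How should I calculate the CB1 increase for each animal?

Make the 45 kDa peak your primary readout. Activation can roughly double it in hippocampus, and raise it two- to fivefold in culture, while the 33 kDa peak barely moves. Using the large peak or the total could therefore conceal success. Your knockout establishes only that both peaks require Cnr1.

Verify each peak's linearity with diluted lysate, normalize to loading, and divide the activated side by the control side separately for each peak. Report both ratios. Labs have had mixed results, so check yours with a second antibody.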